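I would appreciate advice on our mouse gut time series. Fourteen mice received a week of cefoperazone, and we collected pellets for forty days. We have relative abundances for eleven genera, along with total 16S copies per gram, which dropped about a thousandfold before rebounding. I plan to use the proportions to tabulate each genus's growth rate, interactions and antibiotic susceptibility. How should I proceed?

A quick table could get the growth column entirely wrong, even with good forecasts. Large load swings can erase growth agreement between log-ratio and absolute Lotka-Volterra fits. Interactions, despite being the terms load multiplies, tend to agree fairly well, and susceptibilities agree most closely.

Compute Var(copies/mean copies) across all pellets. If it is around 1 or more, omit the proportion-based growth column. That cutoff is provisional, so also ridge-fit abundances, calculated as smoothed proportions times scaled totals. Subtract the reference genus's parameters, and report the correlation with your relative ridge fit for each column.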